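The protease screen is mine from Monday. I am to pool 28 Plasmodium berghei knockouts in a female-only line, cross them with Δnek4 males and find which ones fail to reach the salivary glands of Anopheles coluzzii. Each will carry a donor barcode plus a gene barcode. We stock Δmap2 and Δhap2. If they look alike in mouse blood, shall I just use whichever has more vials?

Half my reads should come from the donor barcode. In this exact cross, Δmap2 delivers that in blood, then drops and swings widely in oocysts and gland sporozoites, so matching blood results cannot choose for me. I'll thaw Δhap2, remembering that any protease rescued by the male's copy will go unnoticed. First come a few replicate feeds, with midguts taken on day 12 and glands on day 21. I'll divide donor reads by total barcode reads and count oocysts. Plenty of oocysts and a steady half will be my signal to expand.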